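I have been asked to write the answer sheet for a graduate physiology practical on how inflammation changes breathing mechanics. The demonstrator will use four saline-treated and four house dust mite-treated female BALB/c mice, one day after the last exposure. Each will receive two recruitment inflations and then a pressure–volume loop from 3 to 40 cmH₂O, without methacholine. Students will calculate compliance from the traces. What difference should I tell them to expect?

The top of that loop is generous, but its bottom is just a pressure that we impose after conditioning the specimen. Whenever specimens start at an equal load, they may start in unequal states, and recording only the change from there can leave much of their difference unseen.

In this class, every lung will already contain an unknown amount of air when the trace begins. That alone doesn't tell me the size of the error. It is a particular fact about mite-exposed mice that partial loops show only about a 6% deficit, even though they reach 40 cmH₂O. Detecting that takes some 35–60 mice per group. With four, I should expect overlapping values, and students would go home believing that allergic inflammation spares compliance. Oscillometry, at about 3%, would mislead them further.

A full-range loop from degassed lungs gives a deficit of about 35%, probably because every lung starts equally empty, and four per group should be enough. I'll ask the demonstrator to finish with this terminal maneuver under deep anesthesia: roughly five minutes on pure oxygen, five minutes of airway occlusion, slow inflation to 40 cmH₂O, and deflation to −10. Students will fit the descending limb between 3 and 7 cmH₂O. The sheet will tell them to expect compliance about a third lower on that trace, and that overlapping partial loops do not establish normal compliance.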